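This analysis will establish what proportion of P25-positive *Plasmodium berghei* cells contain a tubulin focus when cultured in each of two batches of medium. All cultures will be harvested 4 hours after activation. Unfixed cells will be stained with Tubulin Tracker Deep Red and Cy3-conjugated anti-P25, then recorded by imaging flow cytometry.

Dye exclusion is a concern in intact 24-hour ookinetes, which need brief lysophosphatidylcholine treatment before they label. Our harvest is at 4 hours, when females and zygotes admit the dye, so we will stain directly as usual.

Cells will receive Tubulin Tracker at 1:2000 with anti-P25 for 45 minutes at room temperature. We will gate on P25 and shape, then report the proportion with a focus for each batch. Because experience with this dye differs among laboratories, the analyst should confirm that foci are visible during routine image review.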